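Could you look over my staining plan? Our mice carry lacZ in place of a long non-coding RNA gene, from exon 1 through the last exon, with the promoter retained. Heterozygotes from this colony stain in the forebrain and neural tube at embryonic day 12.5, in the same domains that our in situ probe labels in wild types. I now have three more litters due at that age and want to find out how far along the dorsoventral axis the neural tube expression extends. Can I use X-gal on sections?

Yes, go ahead with X-gal. Replacements beginning in a lncRNA's first exon can fail to report even when the promoter remains and the knockout has a phenotype. The near-complete Hotair replacement is the known example. That concern applies when an allele is untested or matches a failed design. Your exact allele already agrees with the endogenous RNA in this tissue at this age, so there is no reason to build an exon 2 version or repeat the validation.

1. Collect the embryos at day 12.5 and genotype their yolk sacs.
2. Fix them briefly in the cold, since overfixation reduces enzyme activity.
3. Cryoprotect in sucrose, freeze, and cut transverse sections at matched axial levels. Staining after sectioning avoids poor substrate penetration.
4. Stain heterozygotes and wild-type littermates together, using your established conditions.
5. Record the boundaries of the blue domain as fractions of neural tube height, treating each embryo as one replicate.

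You can read the specific staining as the gene's expression domain in the usual way.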